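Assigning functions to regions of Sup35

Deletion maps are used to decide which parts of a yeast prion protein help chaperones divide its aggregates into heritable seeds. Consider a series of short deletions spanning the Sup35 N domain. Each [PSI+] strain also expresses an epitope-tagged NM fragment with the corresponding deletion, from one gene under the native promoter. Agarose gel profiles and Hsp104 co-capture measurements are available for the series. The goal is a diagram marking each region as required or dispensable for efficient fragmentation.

A region cannot be marked dispensable from these data. Tagged NM becomes part of the aggregates it reports on and can restore a mutant's size distribution to that of wild type. Matching the deletion, promoter and gene dosage offers no guarantee against this. An unshifted profile therefore shows only that no difference was detectable with the fragment present.

The map must rest on strains with no tracer. Compare each deletion with wild type by semi-denaturing agarose electrophoresis, at matched protein levels, using an antibody against an unaltered part of Sup35.

Where capture requires a tag, insert a small epitope between the M and C domains of full-length Sup35 bearing the same deletion. Validate each mutant separately by running tagged and tracer-free pairs on one gel. An acceptable tracer retains both the direction and the approximate extent of the difference.

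Next, correct for unaggregated protein. The soluble fraction, s, equals the signal entering an SDS-polyacrylamide gel after heating in SDS at 53°C, divided by that after heating at 100°C. With the validated tracer, calculate:

Binding = co-captured Hsp104 / [captured Sup35 × (1 − s)]

Regions giving little or no shift need a second assay, again without tracer. Deplete seeds with 3 mM guanidine hydrochloride for about 12 hours, ending treatment before curing occurs. Remove the drug and follow seed numbers through recovery. If conversion of soluble protein is unaffected, delayed recovery together with larger aggregates and a larger soluble pool identifies a fragmentation defect. Such defects can escape steady-state seed counts and may be more evident with a weakened Hsp104 allele.

The evidence for masking is narrow, covering one deletion just after the oligopeptide repeats, in strong [PSI+] and a single strain background. Other mutants, including those with small changes in repeat number, can behave alike with or without NM. The tracer-free comparison establishes which case applies to each region.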